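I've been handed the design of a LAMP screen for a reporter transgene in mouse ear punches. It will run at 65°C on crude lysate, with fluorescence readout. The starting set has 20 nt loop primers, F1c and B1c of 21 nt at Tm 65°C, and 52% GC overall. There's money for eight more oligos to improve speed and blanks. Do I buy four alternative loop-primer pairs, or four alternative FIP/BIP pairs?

I should ask which components were sized by a model that doesn't describe their job. A two-molecule Tm suits something that arrives from solution. For something that curls round onto its own strand, it probably undersells stability, and meeting the target number adds bases that may only cause mispairing.

The loop primers arrive from solution, whereas F1c and B1c curl round. New loop primers might gain me some speed, but every candidate would retain the same long inner primers. If those generate background, I would have spent the budget and could still call wild-type pups transgenic.

So I'll buy FIP/BIP pairs. The useful range is a matter of experience: at 65°C, stems of around 12-17 nt often beat conventional ones for speed or cleanliness, with a different optimum for each set. Both stems will be clipped at the 5′ end in each pair, to Tm values of about 57, 52, 47 and 40°C, while F2 and B2 stay put. I'll check the complete oligos for dimers, then run replicate positives and no-template controls for 90 minutes. The worst control decides each pair's grade, and I'll choose the fastest in the best grade, even if a slightly longer, dirtier pair comes up earlier.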